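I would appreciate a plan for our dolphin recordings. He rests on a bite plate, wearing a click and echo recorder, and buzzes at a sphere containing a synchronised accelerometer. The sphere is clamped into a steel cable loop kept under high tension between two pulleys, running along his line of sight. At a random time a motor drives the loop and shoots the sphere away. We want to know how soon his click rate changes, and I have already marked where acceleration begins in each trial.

Use the acceleration onsets you have marked as time zero. They would be too early with a loose tether, which must straighten and turn a sphere before moving it, and you would then take zero from the V in the echo range trace. A sphere clamped into a tensioned loop skips that stage. It sets off as soon as it accelerates, and its range from the bite plate changes with it.

For every trial, label each change in inter-click interval as an increase or otherwise. Pool these in 50 ms bins spanning half a second before and after your marks. Next, pair trials at random 1,000 times, imposing one partner's wait from buzz start to motor movement on the other's buzz, to learn what share of increases arises by chance. His latency is the first bin after zero to rise above that level.

Finally, subtract gravity and calculate RMS acceleration for the 500 ms following each mark, so that readers know how strong an escape your latency describes.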